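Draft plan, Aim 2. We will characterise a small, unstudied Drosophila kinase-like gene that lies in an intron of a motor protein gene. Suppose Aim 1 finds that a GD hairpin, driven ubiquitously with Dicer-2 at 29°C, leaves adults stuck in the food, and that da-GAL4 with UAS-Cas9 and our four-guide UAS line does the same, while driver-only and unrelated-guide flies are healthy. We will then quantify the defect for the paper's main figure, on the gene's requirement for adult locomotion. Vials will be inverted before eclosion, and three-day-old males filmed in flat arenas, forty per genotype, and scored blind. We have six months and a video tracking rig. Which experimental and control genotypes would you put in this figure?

A hairpin and a set of guides give the same adult defect, and their controls are healthy. Since the reagents recognise different sequences by different mechanisms, a shared random off-target is improbable. The healthy unrelated-guide flies also argue against general Cas9 toxicity, and the insertion-site problem associated with KK lines does not apply to a GD hairpin.

The location of the gene is harder to dismiss. Both reagents act within a motor protein gene, whose loss could plausibly leave flies stuck in food. Four cuts can produce deletions or inversions that disturb host splicing or regulation. The hairpin is less suspect, because RNA interference acts mainly on mature messages, which should lack this intron. Still, an overlapping host exon or an effect on the nascent transcript is possible. Agreement therefore favours the small gene, but a main figure assigning it a function should separate it from its host.

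Rescue does this directly. A copy supplied elsewhere would restore the kinase-like protein while leaving any host damage in place. It needs synonymous changes at all four guide sites, and a genomic construct avoids adding another UAS to compete for GAL4. Making and crossing it should fit within six months. Tissue-specific drivers would address where the gene acts, which this figure does not claim.

The assay itself seems sound. Inverting vials should limit selective loss of the weakest adults, and forty males scored blind should readily resolve such a severe defect.

I would show five genotypes. Three would carry da-GAL4 and UAS-Cas9, with unrelated guides, the four targeting guides, or the targeting guides plus the resistant genomic copy. The other two would carry the ubiquitous driver and Dicer-2, with either the GD hairpin or an irrelevant GD hairpin. My one precaution is to match genetic background and rearing temperature within each set. I am confident in this design and think rescue more likely than not, but I would attribute the locomotor requirement to the small gene only once it succeeds.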